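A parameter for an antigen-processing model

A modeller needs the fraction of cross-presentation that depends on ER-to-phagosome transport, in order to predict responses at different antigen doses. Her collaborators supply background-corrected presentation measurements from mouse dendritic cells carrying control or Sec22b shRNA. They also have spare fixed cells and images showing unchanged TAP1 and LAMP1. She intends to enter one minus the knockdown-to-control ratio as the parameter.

Write presentation as P(E, S), where E is ER delivery and S represents storage endosomes bearing insulin-regulated aminopeptidase (IRAP) and syntaxin 6. Set both to 1 in controls.

Assuming delivery is fully blocked, the desired fraction is 1 − P(0, 1)/P(1, 1). The experiment instead supplies 1 − P(0, s)/P(1, 1), where s is the surviving endosome pool. Subtraction gives:

Bias = [P(0, 1) − P(0, s)]/P(1, 1).

Sec22b shRNA can push s close to zero without altering TAP1 or LAMP1. Removing IRAP independently speeds phagosome maturation and lowers presentation, so the bias may be positive, with unknown magnitude.

We must therefore examine s. Silencing varies between cells, providing a natural dose series. Co-stain Sec22b, IRAP and syntaxin 6, record at least ten unsaturated confocal planes under shared settings, and plot both markers' cellular means against Sec22b. Flat relationships at control levels support s ≈ 1. Strong positive relationships mean E and S cannot be separated by this knockdown, so the parameter remains undetermined.

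Endosome loss is documented for just one hairpin, and its functional contribution is unproven. Verify it through rescue or Sec22b knockout before modelling it.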